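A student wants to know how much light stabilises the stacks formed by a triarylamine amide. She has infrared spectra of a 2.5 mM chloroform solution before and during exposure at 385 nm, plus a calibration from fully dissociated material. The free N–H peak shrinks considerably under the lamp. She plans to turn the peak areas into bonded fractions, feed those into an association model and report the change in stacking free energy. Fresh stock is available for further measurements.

A quick fit would credit all the missing N–H intensity to stacking, and could yield a sizeable stabilisation even if no new hydrogen bonds had formed.

**1. Why is the illuminated fraction an unsafe input?**

Light in chloroform oxidises some triarylamines to radical cations. These apparently form mixed-valence aggregates with neutral molecules, and both lose free N–H absorbance. A few percent of radicals can affect several times their own number of molecules. Subtracting the radical percentage therefore fails, even if EPR shows that the radicals are localised.

**2. How should she analyse the experiment?**

She should measure immediately before exposure and keep a dark control of equal age and thermal history, since such solutions can assemble unaided. For each spectrum she calculates α = 1 − A/(cℓε), using the free N–H area A near 3433 cm⁻¹, total molecular concentration c, path length ℓ and integrated molar absorptivity ε of dissociated neutral molecules.

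Next she separates stack bands, near 3290 and 1655 cm⁻¹, from oxidation bands, which are broad near 3200 and sharp near 1566 cm⁻¹. These assignments rest mainly on kinetics in very few compounds, so she should check them for hers. She overlays normalised time courses of the 1566 cm⁻¹ band, the 820 nm absorption and the radical content from EPR against TEMPO, working promptly because radicals decay. If N–H loss follows them, oxidation may explain it.

**3. What can she say about the free energy?**

These spectra do not determine its change. She can report an estimated dark fraction, upper bounds on the illuminated fraction and the increase, and the radical content. Her model also omits the oxidised species, so fitting it would not give a meaningful illuminated constant. Even a qualitative claim of light-driven bonding needs both stack bands to outgrow the dark control, with agreement from a structural method such as small-angle scattering.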